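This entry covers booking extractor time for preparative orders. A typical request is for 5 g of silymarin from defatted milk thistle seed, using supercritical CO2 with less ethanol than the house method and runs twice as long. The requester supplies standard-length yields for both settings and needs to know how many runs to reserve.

1. Collect timed fractions at both settings through the doubled duration, because less ethanol can lower the final attainable yield.
2. Plot cumulative yield per gram against solvent per gram and estimate each plateau separately. Assuming one plateau can leave you underbooked.
3. Check the weaker setting's late fractions, since published findings conflict. A flattened curve gains roughly 10%, whereas a rising one may nearly catch up.
4. Divide the order by that setting's own doubled-run output and round up, so the booking reflects what is recoverable.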